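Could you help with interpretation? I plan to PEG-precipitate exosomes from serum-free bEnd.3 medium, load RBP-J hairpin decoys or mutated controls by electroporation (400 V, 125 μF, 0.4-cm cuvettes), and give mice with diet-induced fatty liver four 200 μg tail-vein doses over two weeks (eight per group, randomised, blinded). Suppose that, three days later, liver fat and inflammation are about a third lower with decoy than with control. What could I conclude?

The mutated decoy is what makes this comparison informative. PEG brings down other material along with exosomes, and electroporation can aggregate nucleic acids, making loading look better than it is. Could either produce your result? They would have to affect the groups differently, yet both preparations share the cell source, precipitation, pulse and dosing, with closely similar oligonucleotides. Poor loading would tend to shrink the difference. These issues leave the amount actually inside vesicles uncertain, but they do not readily explain a benefit that depends on an intact RBP-J binding sequence.

Randomisation and blinding protect against allocation and scoring bias, and eight mice per group can reasonably resolve a one-third reduction if variability is moderate. Report the confidence interval for each endpoint.

Provided those intervals exclude no effect, you could conclude that the exosome-formulated RBP-J decoy reduces liver fat and inflammation by about a third relative to the mutated control in this model, three days after treatment. That supports a sequence-specific benefit consistent with inhibition of Notch–RBP-J transcription.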